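Acceptance criteria drawn from familiar specimens can systematically reject unfamiliar but genuine ones.

Certain small immune cells from mouse tumours carry proton currents so tiny that electrical leak distorts them. Standards devised for large currents would probably disqualify many valid recordings. The channel is better recognised by properties that remain measurable, such as its response to pH and a blocker.

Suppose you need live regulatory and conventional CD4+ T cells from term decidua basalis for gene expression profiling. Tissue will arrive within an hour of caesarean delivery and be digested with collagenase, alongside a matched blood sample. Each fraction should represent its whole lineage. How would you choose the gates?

| Role | Recording | Sorting |
|---|---|---|
| Familiar specimen | Large cell | Blood Treg |
| Customary demand | Sizeable current | Low CD127 |
| Genuine reject | Tiny current | CD127-positive Treg |
| Alternative evidence | pH response | Low CD26 |

Copying blood gates could therefore shrink and skew the decidual Treg sample. Instead:

- Sort decidual Tregs as CD25-high CD26-low, whatever their CD127.
- Sort conventional cells as CD25-low/intermediate, leaving a gap. Include the PD-1-high ones, which are probably conventional effectors.
- Gate blood on CD25/CD127.
- Because published experience is mixed, stain spare aliquots from several donors for FOXP3 and Helios. Set boundaries using both purity and recovery, then repeat the stain on the sorted fractions.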